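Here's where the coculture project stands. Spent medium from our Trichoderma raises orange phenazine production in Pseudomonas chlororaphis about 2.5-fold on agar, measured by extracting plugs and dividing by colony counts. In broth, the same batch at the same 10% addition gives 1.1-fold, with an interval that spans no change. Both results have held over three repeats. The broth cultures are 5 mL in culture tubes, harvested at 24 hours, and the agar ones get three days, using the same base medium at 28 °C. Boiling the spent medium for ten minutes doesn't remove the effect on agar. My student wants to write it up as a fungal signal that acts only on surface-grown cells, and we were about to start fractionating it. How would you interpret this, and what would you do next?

You have a reproducible, heat-stable effect on agar, but you haven't yet shown that it is surface-specific or a signal. My first suspicion is the comparison itself, since 24 hours in a tube differs from three days on agar in both culture age and oxygen supply. Phenazine production depends on cell density and aeration, and the orange derivatives accumulate later than their yellow precursor. Surviving boiling argues against most enzymes, but fits leftover sugar or organic acids as well as it fits a signal.

I would postpone fractionation for about two weeks and do the following:

1. Run both formats with and without spent medium, sampling at 24, 48 and 72 hours. Include your current tubes and well-shaken flasks filled to a tenth of their volume. A late response in tubes points to timing, while a response only in flasks points to aeration.

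2. In the same experiment, add 10% uninoculated fungal medium, incubated and filtered identically, and a pH-matched version. Measure residual glucose and test that amount too. If any of these reproduces the increase, nutrition or pH is the likely explanation.

3. Check the denominator. Look at pigment and counts separately, and normalize to total protein as well, because clumping or death in older colonies inflates pigment per CFU. HPLC of a few extracts will show whether total phenazine rises or more is simply converted to the orange forms.

4. If broth remains unresponsive, compare cells on membranes over agar with static liquid cultures, assaying attached and free cells separately. A response confined to attached cells in the same vessel would be much better support for your student's idea.

Fractionation becomes worthwhile once the activity survives the medium controls and the second normalization, whether or not it needs a surface. Begin with an ethyl acetate partition and a 3 kDa filter, assaying on agar in 24-well plates with solvent blanks. Freeze aliquots of the active batch now, and test an independent fungal batch too.

For the moment, your student can write that Trichoderma spent medium increases orange phenazine per CFU in three-day agar cultures.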